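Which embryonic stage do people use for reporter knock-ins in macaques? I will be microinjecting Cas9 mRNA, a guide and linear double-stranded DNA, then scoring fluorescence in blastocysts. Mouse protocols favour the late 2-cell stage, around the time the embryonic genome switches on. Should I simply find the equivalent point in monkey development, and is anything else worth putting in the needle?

Use the zygote. Matching genome activation sounds sensible, but cynomolgus embryos become harder to knock in as they cleave: one cell is best, two are considerably worse and four are worst, even with all cells injected. Mouse 2-cell embryos have a long G2 phase together with open chromatin. Cleaving monkey embryos may have neither, although that explanation is untested.

Watch for the two pronuclei starting roughly six hours after sperm injection. When they appear, inject 1–3 pl of Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl) and donor with arms of about 800 bases (100 ng/µl).

The worthwhile addition is CasRx mRNA (100 ng/µl) with three or four guides targeting POLQ RNA (50 ng/µl each). It temporarily reduces microhomology-mediated end joining, which otherwise takes breaks away from homology-directed repair. Check its benefit against control guides in sibling embryos over at least three rounds.

The stage order has not been established across loci and might differ with Cas9 protein or other donors. If you try a later stage, run zygotes beside it and keep whichever gives more positive blastocysts per injected embryo.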